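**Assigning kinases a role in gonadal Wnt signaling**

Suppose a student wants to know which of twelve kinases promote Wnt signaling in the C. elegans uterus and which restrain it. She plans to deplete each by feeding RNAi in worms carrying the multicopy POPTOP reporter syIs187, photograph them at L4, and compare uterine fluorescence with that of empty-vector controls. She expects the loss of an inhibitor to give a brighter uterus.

In this tissue, losing an activator can do the same. LIT-1 activates the pathway, yet its temperature-sensitive mutants are two to three times brighter than wild type after warming. Sorting kinases by fluorescence could therefore reverse their roles.

Because laboratories obtain differing results, first establish the reporter's direction locally. Grow wild-type and lit-1(ne1991) reporter animals together for 48 hours at 15°C and then 24 hours at 23°C, keep unshifted sets, and image matched stages. Sharing the shift separates genotype from temperature history. Mutant-specific brightening rules out classification by intensity alone, whereas dimming makes the conventional reading plausible. An unchanged signal calls for confirming inactivation and using another readout.

Next, examine each kinase independently of the reporter. Image gonadal GFP::POP-1, since LIT-1 normally drives POP-1 out of nuclei. For indirect evidence on fate, count seam cells, normally 16 per side. Read the two together, because both too little and too much LIT-1 lower the count.

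The student should describe each knockdown as raising or lowering POPTOP, and propose a regulatory role only where localization and fate agree.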